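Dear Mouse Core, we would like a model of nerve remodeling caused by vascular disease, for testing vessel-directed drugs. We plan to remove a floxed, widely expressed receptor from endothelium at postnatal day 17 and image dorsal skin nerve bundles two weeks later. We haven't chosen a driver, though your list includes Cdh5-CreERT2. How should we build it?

Your model would be vascular only on the word of one promoter, and identity markers often extend to cells that their validation never covered. The antibody CC1, for instance, identifies myelin-forming cells in healthy spinal cord but can also stain neurons after injury, for unknown reasons.

Here the extra cells are the perineurium around nerve bundles. You could end up testing vascular drugs against a sheath defect.

Perineurium expresses VE-cadherin, Cdh5-CreERT2 recombines it, and receptor loss there can change branching. So cross any candidate driver to a sensitive reporter, give your intended tamoxifen regimen, and stain thick sections for CD31 and neurofilament. Search single confocal planes for labeled, CD31-negative tubes around bundles of more than five fibers. Build the model on a driver that labels vessels and leaves those sheaths unmarked.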